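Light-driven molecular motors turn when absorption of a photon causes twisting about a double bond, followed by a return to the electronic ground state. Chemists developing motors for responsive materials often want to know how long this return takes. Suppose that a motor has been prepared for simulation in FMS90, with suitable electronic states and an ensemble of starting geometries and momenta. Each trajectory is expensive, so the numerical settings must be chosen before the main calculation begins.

The customary approach is to make every threshold as permissive as the budget allows, but the overlap threshold, omax, has no direction that is purely permissive. FMS90 first requires the absolute overlap of parent and child at the spawning point to be greater than omax. It then propagates the child backward to the time spawning mode started and requires its absolute overlaps with existing functions to be less than omax. Useful children can fail the former requirement near 0.9 and the latter near 0.1. In both cases the motor may appear to stay excited too long, while norm and energy remain well conserved.

A sound calculation proceeds as follows.

1. Adopt an omax from 0.4 to 0.6, which leaves room to satisfy both requirements.
2. Run a few exploratory trajectories with a low csthresh and graph the nonadiabatic coupling magnitude against time. Select a value that starts spawning as each peak emerges. This choice deserves particular care, since it can affect the populations more than omax does. Lowering it gives systematic convergence.
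3. Use a poptospawn no greater than 0.01. Functions with less population than this threshold cannot spawn, so settings above about 0.1 can leave population trapped.
4. Retain the standard optimized Gaussian widths. The time step and the regularization and overlap screening thresholds have little influence near their defaults.
5. Vary omax within the recommended interval for an unchanged set of geometries and momenta. Where the curves separate, compare the numbers of accepted children and establish which requirement eliminated the others. If the code can be modified, adjust the two requirements one at a time.
6. Publish the intermediate-omax result. Slower relaxation at an extreme setting is probably an artifact and should not be presented as improved convergence or as an uncertainty.

The interval comes from experience with very few systems and need not carry over to programs with two independent thresholds. Nor does insensitivity to omax prove the lifetime correct. Where feasible, test against exact quantum dynamics, for example on a reduced model of the motor.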